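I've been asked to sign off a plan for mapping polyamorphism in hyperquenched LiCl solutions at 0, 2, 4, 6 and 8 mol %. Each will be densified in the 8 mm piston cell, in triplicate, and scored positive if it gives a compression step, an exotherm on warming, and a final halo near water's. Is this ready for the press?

All three criteria tell me that a sample got denser and later recovered. None tells me how. Gradual relaxation and a switch between two states can begin and end in the same places, and if they happen at the same temperature, a checklist like this passes both.

My 6 and 8 mol % samples are the likely false positives. Salt-dominated glass probably loosens and gives up its densification around 140 K, where I'd expect water's exotherm. Our map would then carry polyamorphism too far into the salty range. Published results are mixed, so I must locate the boundary in our own material.

I'll send the plan back with a new criterion: where does the dense glass lose its separate, lower glass transition? We'll add a concentrated reference and anneal everything to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. Then we'll scan just past the exotherm at 30 K/min, anneal for 30 minutes at 128 K, cool and rescan. A first-scan step near 120 K supports polyamorphism. To score relaxation, I need a single large step near 140 K in the first scan as well as the second, with smooth drift in diffraction patterns taken every 2 K.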